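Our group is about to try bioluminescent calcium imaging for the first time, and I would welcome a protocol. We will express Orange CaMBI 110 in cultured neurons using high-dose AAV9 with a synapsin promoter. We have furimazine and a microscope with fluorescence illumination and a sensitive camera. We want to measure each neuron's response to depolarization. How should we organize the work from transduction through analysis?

Most people give a dim reporter a week to accumulate, but with this sensor that can ruin the cells you need. Excess Orange CaMBI 110 forms puncta. Neurons containing them keep their fluorescence, produce little bioluminescence and fail to respond.

1. Schedule recording for the fourth day after adding virus, because aggregation may be extensive by the fifth. For insurance, transduce batches on different dates so that each session has its own day 4 culture.
2. From day 3, examine fluorescence daily at high magnification and note the proportion of punctate cells. Let this overrule the calendar, since the timing is not firmly established and a smaller dose may delay it.
3. Go ahead when the sensor is evenly distributed and a sister dish gives measurable light that increases with potassium.
4. If the glow is poor, return to fluorescence before deciding anything. Pale, diffuse neurons may need one more day. Punctate neurons mean repeating with an earlier recording or testing a reduced dose.
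5. Get your signal from efficient collection. Use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. Save a fluorescence image, record a baseline, then bring potassium to about 30 mM.
6. Use the saved image to discard punctate cells before you see their responses, even on day 4. Keeping them drags the mean down. State the fraction discarded.
7. Correct for substrate consumption. In short recordings, fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with starting level B₀, decay rate k and plateau P. Calculate L(t)/B(t) − 1 from the background-subtracted luminescence L.
8. Confirm that diffuse cells brighten while a calcium-insensitive luciferase control stays nearly flat. Expect modest changes, since the sensor's entire range may be only about threefold.

If your schedule cannot accommodate this window, consider BRIC, which uses diphenylterazine and appears less prone to puncta.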